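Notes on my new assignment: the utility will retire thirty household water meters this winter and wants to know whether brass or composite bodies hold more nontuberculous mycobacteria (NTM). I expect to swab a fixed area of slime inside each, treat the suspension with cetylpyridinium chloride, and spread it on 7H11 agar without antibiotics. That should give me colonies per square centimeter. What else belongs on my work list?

A colony appears whenever something survives the treatment and grows on the agar, so my totals will carry no identities. At the highest-count cold taps of one chloraminated network, this kind of culture gives unflushed-water isolates of which fewer than one in ten are confirmed as NTM by MALDI-TOF mass spectrometry. That isn't established for meter biofilm, but anything similar could create a false difference between materials.

So I need acid-fast stain, a known NTM control and about 20 random colonies per meter. Where almost all are positive, I'll identify a few and keep the total if they are NTM.

For other meters, I'll send a random tenth or more of the colonies through bead extraction and MALDI-TOF against a mycobacterial library, accepting Biotyper scores from 1.6. Unmatched isolates that stain acid-fast get hsp65 or rpoB sequencing. Then I'll calculate total × (NTM isolates ÷ isolates analyzed), meter by meter.

Small answers won't prove the slime holds few NTM, since culture misses some. I'll report raw and adjusted densities together, listing picks that stayed unnamed or never regrew.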